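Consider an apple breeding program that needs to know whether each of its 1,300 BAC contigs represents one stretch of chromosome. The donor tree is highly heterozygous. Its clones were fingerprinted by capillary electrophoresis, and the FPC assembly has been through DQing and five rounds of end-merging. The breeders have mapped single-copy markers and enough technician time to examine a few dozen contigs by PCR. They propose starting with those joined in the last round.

A better starting point is each contig's Q fraction, its questionable clones divided by all its clones. About 20% or more warns of chimerism even after DQing. False joins can arise before any merging and share so many bands that most withstand a stricter rebuild.

Work downward from the highest fraction, testing markers on several clones from each part. Let the markers decide: two linkage groups, each supported by two or more clones, establish a chimera. Experience with this ranking is limited and mixed, so verify that it outperforms a random low-Q sample.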